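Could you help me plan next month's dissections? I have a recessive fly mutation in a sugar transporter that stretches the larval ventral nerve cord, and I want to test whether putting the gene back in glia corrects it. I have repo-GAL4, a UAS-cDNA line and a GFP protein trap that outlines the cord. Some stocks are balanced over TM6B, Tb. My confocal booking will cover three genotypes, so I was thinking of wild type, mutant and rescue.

Three will do, provided your mutant group also carries the driver. repo-GAL4 is a lethal insertion in the glial regulator repo, so treat it as a second mutation. A single copy can make an elongated cord almost half as long again, and a considerable rescue could then land right on the plain mutant value. The evidence is narrow, and your mutant may differ, but this design works either way.

1. Collect wild type (W), homozygous mutants with one driver copy (D), and homozygous mutants with one driver copy and one UAS-cDNA copy (R).
2. Use the identical driver chromosome in D and R, and the protein trap throughout.
3. Dissect only non-Tubby larvae, since a short body limits cord elongation.
4. Calculate D − R from the means, with its confidence interval. Divide by D − W for the fraction rescued.

If more microscope time appears, add plain mutants to measure the driver's effect and UAS-only mutants to test leak. Partial rescue could reflect repair of the driver's added damage alone, so follow up with an unrelated glial driver.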